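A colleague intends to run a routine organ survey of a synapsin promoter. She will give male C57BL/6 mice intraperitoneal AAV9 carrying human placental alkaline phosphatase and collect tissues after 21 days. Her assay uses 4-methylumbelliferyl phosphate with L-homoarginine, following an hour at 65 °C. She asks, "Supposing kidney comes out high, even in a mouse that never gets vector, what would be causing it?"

She should expect that reading. Kidney homogenates from these mice are active in this assay whether the animals receive vector or only PBS. Since a mouse without vector has no reporter, the background comes from something else, and it is no evidence against her promoter.

Its source has not been pinned down. A mouse alkaline phosphatase that tolerates heat is one candidate, and ordinary kidney enzyme that partly escapes suppression would fit too. It is also unexplained why fixed kidney fails to stain when the homogenate reads high. She should not name a responsible enzyme in her report.

The weakness in her plan is that it relies on heat and inhibitor to remove everything except the reporter. She can repair that without knowing the cause.

1. She should first run kidney and liver from roughly three untreated mice at 30 µg protein per well, together with placental phosphatase standards and a buffer blank. Kidney slopes down at the level of liver and blank would let her treat the organ normally.

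2. Most importantly, she should assay vehicle kidneys beside the treated ones in the survey itself. Low readings from other organs say nothing about the kidney baseline.

3. She should fix a portion of each kidney in paraformaldehyde and develop it with nitroblue tetrazolium and X-Phos, alongside vehicle kidney and known positive tissue.

4. If the groups are about equally high and the stain is negative, she should call the signal background, omit kidney from the numerical comparison with an explanation, and present the staining. That outcome leaves room for weak expression. Without these controls, kidney would have to be reported as unresolved.

The survey should proceed with these additions, and she should assign kidney activity to the reporter only if it surpasses vehicle and is corroborated by staining or reporter mRNA.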